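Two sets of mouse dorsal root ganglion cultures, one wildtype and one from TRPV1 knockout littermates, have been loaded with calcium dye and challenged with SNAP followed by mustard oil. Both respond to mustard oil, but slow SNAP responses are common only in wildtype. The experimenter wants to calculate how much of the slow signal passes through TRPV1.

Approximate the background-subtracted wildtype signal as V + A, the TRPV1 and TRPA1 contributions. Acute blockade leaves roughly A. Deletion leaves sA, where s is TRPA1's remaining responsiveness. Wildtype minus knockout therefore equals V + (1 − s)A, overstating V. For SNAP, s can approach zero although mustard oil works; lidocaine and hemin show no such collapse.

Estimate s by dividing the knockout signal by the wildtype signal under 1 µM BCTC, examining amplitudes and counts. Recovery after sensitization with forskolin and m-3M3FBS further suggests lost support. Evidence is limited and varies between labs, so pilot your own agonist.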